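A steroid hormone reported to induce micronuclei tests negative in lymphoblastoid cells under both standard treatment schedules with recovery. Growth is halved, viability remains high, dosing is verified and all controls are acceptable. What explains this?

Most likely the exposure was too short. In TK6, oestradiol can be negative after 24 hours, even with recovery and halved growth, yet positive after 48. Possibly, arrested cells need longer to divide with the compound present. Other steroids may differ, so test it: treat for 48 hours without S9, wash, then give cytochalasin B for about 23 hours. Use time-matched controls and keep cultures below 1 million/mL.

If still negative, consider these causes:

1. Lymphoblastoid lines such as TK6 have little cytochrome P450 activity or sex steroid responsiveness. Try S9 if you haven't, or MCL-5 cells, for metabolism. For an oestrogen, try MCF-7 with and without fulvestrant.
2. Functional p53 may arrest affected cells before they form micronuclei. Score binucleates, or compare p53-mutant WIL2-NS.
3. Aneugenic steroids can have narrow active ranges. Use 1.3-fold spacing around the concentration that halves growth.

Then run the originally reported line alongside yours. If both are negative, including at 48 hours, report that, since cytostasis needn't involve chromosome damage.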